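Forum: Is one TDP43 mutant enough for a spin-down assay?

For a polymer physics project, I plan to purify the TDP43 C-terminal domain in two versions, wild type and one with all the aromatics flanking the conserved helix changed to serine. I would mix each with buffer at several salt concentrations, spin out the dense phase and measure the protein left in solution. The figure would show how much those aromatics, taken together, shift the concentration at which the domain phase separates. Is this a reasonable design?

Yes, that is the right pair of proteins.

Replacing all the flanking aromatics is a problem when someone measures splicing in cells and blames the defect on lost condensation. In human cells, the two flanking tryptophans contribute to reporter splicing separately from enabling droplets, so that mutant changes two things at once. Your measurement is phase separation itself, in a tube of purified protein, and your question concerns the aromatics as a group. However the tryptophans help splicing, whatever they add to phase separation is part of the quantity you want.

Run the assay in the usual way.

1. Exchange both proteins into the same buffer, clear the stocks by centrifugation and measure their concentrations. Use a peptide-bond or amine-based assay suited to that buffer, since a protein without tryptophan or tyrosine barely absorbs at 280 nm.

2. Prepare a series of total protein concentrations at each salt concentration. Keep the pH, temperature and incubation time the same for both versions.

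3. Look at a drop of each mixture under the microscope and note where droplets appear.

4. Centrifuge at the incubation temperature, take off the supernatant without disturbing the dense phase, and measure its protein concentration.

5. Plot supernatant concentration against total concentration. The two are equal until phase separation begins, after which the supernatant value levels off. That plateau is the saturation concentration. Where a sample stays in one phase throughout, report the highest concentration tested as a lower bound.

6. Repeat with independent preparations, and divide the mutant's saturation concentration by that of wild type at each salt concentration.

Expect the mutant to need more protein to separate. Order the two constructs you described and plot that ratio against salt as the combined contribution of the flanking aromatics.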